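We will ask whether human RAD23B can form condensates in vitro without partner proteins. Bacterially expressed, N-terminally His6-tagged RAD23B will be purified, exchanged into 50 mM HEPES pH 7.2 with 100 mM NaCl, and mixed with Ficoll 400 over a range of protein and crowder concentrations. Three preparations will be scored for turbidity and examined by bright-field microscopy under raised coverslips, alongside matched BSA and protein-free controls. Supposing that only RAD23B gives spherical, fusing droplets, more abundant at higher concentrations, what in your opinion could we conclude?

Let's follow the protein from the bacterium to the droplet. RAD23B binds ubiquitin chains, which can drive its condensation, so we first ask whether a partner could come through the purification. A standard bacterial host has no ubiquitin system, which removes the obvious candidate. Other host proteins or nucleic acids could carry over, but they would have to support abundant droplets in all three preparations. With reasonably pure RAD23B, an acidic protein with little reason to retain nucleic acid, that is unlikely.

The His6 tag stays with the protein, so we ask whether it could supply the attraction. At pH 7.2 its histidines are mostly uncharged, and buffer exchange removes most free metal that could bridge tags. It might shift the concentration threshold, but it is a small addition to a protein of about 400 residues that already has flexible linkers and a ubiquitin-like domain able to bind its own ubiquitin-associated domains. Those are much likelier sources of self-association.

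Then we add Ficoll and ask whether what we see could be separated crowder or precipitated protein. The protein-free control tests Ficoll and buffer, while BSA shows that these conditions do not make just any protein form droplets. Turbidity alone would not distinguish aggregates from liquid, but spheres that fuse do, and the raised coverslip keeps us from squashing material into misleading shapes. Some protein may stick to the glass or settle, which would affect counts without explaining fusion.

We could therefore conclude that purified His6-RAD23B forms concentration-dependent, liquid-like condensates without partner proteins under Ficoll crowding in this buffer. That answers the in vitro question. Whether it does so without a crowder, or independently of ubiquitin chains at cellular concentrations, remains a separate matter.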